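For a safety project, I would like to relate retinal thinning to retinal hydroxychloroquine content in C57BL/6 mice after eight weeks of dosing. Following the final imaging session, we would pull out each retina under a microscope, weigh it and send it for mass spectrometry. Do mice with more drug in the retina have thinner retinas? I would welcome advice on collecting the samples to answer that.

Taken at face value, your highest readings might just identify the retinas with the most pigment attached. Hydroxychloroquine concentrates in the melanin of the pigment epithelium and choroid, so tiny, uneven amounts of those tissues can distort your correlation.

In rats, a short formalin treatment yields retina with almost none of that material. Use it for your mice, beginning with the rat recipe of 2 mL of 10% neutral buffered formalin per eye for 90 minutes at room temperature. Then take off the cornea and iris, remove lens and vitreous, and free the retina. Clean off black flecks and leave out pieces you cannot clean.

The treatment can also reduce drug readings, halving them for certain drugs in albino rat eyes. Size that effect for your drug and strain in about three additional dosed mice. Give only one eye per mouse the formalin, keep each posterior cup intact, and compare weights and hydroxychloroquine amounts. Test the bath for drug as well.

Retina-only changes can escape this check, so treat the concentrations as estimates. Run your correlation on the fixed, cleaned retinas and state any bias found.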